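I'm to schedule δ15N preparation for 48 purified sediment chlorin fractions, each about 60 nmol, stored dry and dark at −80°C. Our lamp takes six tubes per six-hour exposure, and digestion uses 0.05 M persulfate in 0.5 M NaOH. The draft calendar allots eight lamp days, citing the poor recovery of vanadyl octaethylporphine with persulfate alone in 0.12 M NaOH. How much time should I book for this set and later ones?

Deterioration in the queue doesn't worry me, given how the fractions are stored.

What strikes me is that our slowest step is justified by the failure of a reagent we don't use. Workarounds can outlive their purpose, because once everything is pretreated, nobody sees whether the main reaction could now manage alone.

Our persulfate will consume roughly 0.1 M hydroxide, nearly everything in the cited recipe but little of ours. So the calendar may overstate the lamp time we need, set after set.

Pure, dried vanadyl octaethylporphine is converted almost fully by our formulation without irradiation, probably thanks to the extra base. But that evidence is thin and doesn't extend to sediment extracts, whose other organic matter could compete for oxidant.

I'll therefore book a pilot first. I'll take paired 10 nmol portions from several contrasting fractions, irradiate one of each pair for six hours in dichloromethane, and dry them all. Each gets 1 mL of reagent and 55 minutes at 120°C, with blanks for both routes. I'll compare net nitrate against the possible 40 nmol, and compare δ15N within pairs. The eight lamp days stay booked, and I'll release them only if yields and isotope values both agree.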